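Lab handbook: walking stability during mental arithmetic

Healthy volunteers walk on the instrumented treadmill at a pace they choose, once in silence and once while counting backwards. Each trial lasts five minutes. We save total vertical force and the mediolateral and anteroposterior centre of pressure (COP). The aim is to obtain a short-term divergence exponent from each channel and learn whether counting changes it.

1. Resample 150 unfiltered strides to 200 points per stride with splines, so trials contribute equally.
2. Embed each channel using its own first mutual information minimum, because delays differ. Confirm the dimension, usually five, with false nearest neighbours.
3. Plot y(t), the mean natural log distance between nearest neighbours from different cycles, until it flattens. Expect the steep part to last about 0.5–0.75 stride for vertical force, 1.5–2 strides for mediolateral COP and longer for anteroposterior COP. Waveform period does not predict this, and the figures rest on limited visual evidence, so inspect your curves.
4. Calculate R = max(y) − y(0), then fit the slope between the first crossings of y(0) + 0.1R and y(0) + 0.9R. A shared one-stride window would include plateau for force while truncating both COP rises.
5. Overlay the fits and vary thresholds and curve length, since endpoints affect slopes. Abandon this rule if a slow climb supplies most of the height.
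6. Test speed as a covariate, because it can mask an effect of counting.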